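How do archaeologists know who left a piece of ancient faeces? Often they rely on its sterols and bile acids. Yet where dogs lived, a chemically human specimen can be rich in dog DNA, possibly because dogs ate people's food or waste. Trusting the chemistry risks assigning a dog's parasites to people.

A signature identifies its owner only if nothing else nearby carries it. Otherwise, the expected owner gets credit for both.

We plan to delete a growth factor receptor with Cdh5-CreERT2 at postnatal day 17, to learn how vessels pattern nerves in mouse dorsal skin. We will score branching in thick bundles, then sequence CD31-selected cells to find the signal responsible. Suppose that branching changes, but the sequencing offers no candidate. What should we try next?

Deeper sequencing would assume that Cdh5 has correctly named the responsible cell. Match the parts first.

| Excavation | Skin |
|---|---|
| Lipid profile | Cdh5 activity |
| People | Endothelium |
| Dogs | Perineurium, the nerve bundle's sheath |
| Host DNA | Independent cell markers |

Only the logic carries over, since the overlap in skin has a known basis. Perineurial cells express Cdh5, this driver recombines them, and receptor loss in them can alter branching. CD31 selection discards them, so we may be searching the wrong cells.

Next, add a Cre reporter and sort on that. Identify perineurium by Krt19, Slc2a1, Itgb4 and Perp without Pecam1, and ask whether it expresses the receptor and loses it. If so, delete with Krt19-CreERT, which spares skin vessels. Compare branch points per labeled nerve with reporter-bearing controls at matched hair cycle stages. A reproduced phenotype would support the sheath, while a negative could merely reflect this driver's sparse deletion.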